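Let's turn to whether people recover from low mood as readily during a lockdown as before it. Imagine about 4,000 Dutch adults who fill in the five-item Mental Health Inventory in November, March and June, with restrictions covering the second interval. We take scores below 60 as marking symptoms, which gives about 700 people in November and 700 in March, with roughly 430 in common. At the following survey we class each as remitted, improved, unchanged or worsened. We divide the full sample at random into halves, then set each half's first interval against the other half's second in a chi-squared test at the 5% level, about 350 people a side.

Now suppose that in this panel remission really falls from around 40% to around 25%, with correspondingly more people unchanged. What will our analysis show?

With about 350 people a side, we expect roughly 140 remissions before the lockdown and 88 during it. The standard error of the difference between those proportions is about 3.5 percentage points, so a fall of 15 points is a little over four standard errors.

We might wonder whether an unlucky split could give us a different conclusion. Because we assign people at random, neither half is systematically more likely to recover, and chance differences between them are already covered by that standard error. Another split would typically move our estimate by a few points, whereas it would have to shrink by about half to lose significance. Splitting also ensures that the 430 people with symptoms at both starting dates never appear on both sides of a single test.

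With four outcome categories we have three degrees of freedom and a critical value of 7.8. If, for illustration, the unchanged share rises from 35% to 50%, we expect a statistic somewhere in the low twenties and power above roughly 95% for each comparison. The two comparisons draw on the same panel, so we treat their agreement as a consistency check.

Our analysis will very probably show a significant difference in both comparisons, with remission falling from about 40% to about 25% during the lockdown and correspondingly more people remaining unchanged.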